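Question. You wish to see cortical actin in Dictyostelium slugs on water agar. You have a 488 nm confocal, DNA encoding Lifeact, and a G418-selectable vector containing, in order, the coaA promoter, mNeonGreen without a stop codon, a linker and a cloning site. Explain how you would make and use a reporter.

Model answer. The label must last through development, when cells may dispose of proteins that they previously tolerated. Here mNeonGreen can lose most of its signal by the slug stage, possibly by degradation, leaving the cortex hard to see. Findings vary among laboratories, so susceptible constructs should be checked in slugs.

Those constructs, however, leave mNeonGreen's own C-terminus free. This vector joins that end to the linker and insert, the arrangement known to preserve Lifeact's signal better. Ordinary cloning therefore suffices, and there is no need for Achilles, the choice when a fluorophore must come last or stand alone.

Insert Lifeact in frame with a stop codon, select with G418, develop the cells, and image mNeonGreen-Lifeact at 488 nm.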